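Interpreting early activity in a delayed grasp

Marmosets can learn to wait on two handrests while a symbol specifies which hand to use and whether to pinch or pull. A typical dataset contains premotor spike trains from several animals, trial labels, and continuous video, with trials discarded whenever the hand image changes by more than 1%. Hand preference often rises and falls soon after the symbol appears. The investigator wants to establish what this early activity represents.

Begin by trying to predict the instructed hand from the motion remaining in accepted trials, one animal at a time. Even a strict rejection rule admits small movements. When these depend on the instruction, their commands and sensory consequences can pass for a visual or selection signal.

Measure the luminance and centroid of each hand relative to values taken before the symbol. Train a linear discriminant classifier in windows spanning the cue and delay, score it on held-out trials, and repeat with shuffled labels to establish chance. Decode pinch versus pull as well, to learn whether the problem extends to grip. Then view each hand's traces alongside the time course of neural tuning.

Now ask whether the early activity occurs in marmosets whose motion reveals nothing about the instruction. Claims about planning should rest on those animals. Tuning confined to animals with predictive motion should be described as possibly movement-related, since the association alone does not prove its origin. Chance decoding covers only what the camera sees, and detecting isometric contraction requires electromyography.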